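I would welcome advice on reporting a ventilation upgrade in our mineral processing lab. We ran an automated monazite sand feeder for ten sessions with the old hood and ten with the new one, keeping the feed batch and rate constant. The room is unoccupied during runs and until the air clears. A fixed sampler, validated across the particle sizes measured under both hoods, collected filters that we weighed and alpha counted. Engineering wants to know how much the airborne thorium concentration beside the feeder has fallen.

Your filters can answer this directly. Air sampling becomes doubtful when it is used to infer what a particular person inhaled, because colleagues differ in exposure and exertion raises breathing. Heavily exposed workers therefore need urine or lung measurements as a check. Your room is empty, and the quantity requested is the concentration at one spot, so that inference never arises.

Proceed with the ordinary comparison.

1. Subtract the blank from each count and convert it to activity with your counter's efficiency.
2. Correct for alpha particles absorbed in the deposit, since the two hoods may leave different loadings. The percentage lost is about 30.3L − 4.90L² + 0.283L³, with L in mg/cm². Divide activity by the fraction remaining.
3. Divide by the sampled air volume, and then by six for thorium-232 if the chain is in equilibrium.
4. Take the arithmetic mean for each hood and calculate the percentage reduction as 100 × (1 − new/old). Give a confidence interval, treating sessions as the replicates.

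Report this as the change in concentration beside the feeder.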